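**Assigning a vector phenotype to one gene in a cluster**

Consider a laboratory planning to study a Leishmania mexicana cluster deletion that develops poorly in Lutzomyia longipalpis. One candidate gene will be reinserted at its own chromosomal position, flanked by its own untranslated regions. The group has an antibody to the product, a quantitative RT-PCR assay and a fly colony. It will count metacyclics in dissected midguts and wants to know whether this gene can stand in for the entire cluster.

Most workers would first confirm the protein in culture, perhaps check for transcript in flies, and take a failed rescue to mean that the gene is insufficient. In L. major, however, an add-back can satisfy both checks and show no detectable protein in the insect. Whether L. mexicana does the same is not established, so examine the protein in gut-derived cells before giving a verdict.

Begin by assembling four lines: wild type, the deletion, the single-gene add-back and an add-back of the intact cluster. Keep the cluster in one piece, as a version rebuilt from separate constructs can fail to rescue.

The L. major preparation provides a starting point. Offer flies heat-inactivated rabbit blood containing 10^6 early log-phase promastigotes per ml, and maintain them at 26°C. Dissect on day 12, adjusting the day if needed to match mature wild-type infections in your colony. Fix midgut smears in 100% methanol and permeabilize them with 0.2% Triton X-100 in PBS. After blocking, apply the primary antibody and then a fluorescent secondary. Process all four lines in the same batch.

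Score stage and fluorescence together, since an unstained cell means little unless it has reached the stage that normally carries the protein. The L. major criteria for a metacyclic are a body shorter than 14 μm and a flagellum at least twice as long as the body.

Interpret the slides in the following order.

1. If the controls do not stain or develop as expected, correct the assay.
2. If the single-gene line has normal protein and only the intact cluster rescues, conclude that the gene is insufficient alone.
3. If the expressing stage is abundant but dark, make another construct the first thing to try.
4. If that stage is rare and no protein is detected, the absence could be either a cause or a consequence of arrest. Report the failed rescue and leave the gene's sufficiency open.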